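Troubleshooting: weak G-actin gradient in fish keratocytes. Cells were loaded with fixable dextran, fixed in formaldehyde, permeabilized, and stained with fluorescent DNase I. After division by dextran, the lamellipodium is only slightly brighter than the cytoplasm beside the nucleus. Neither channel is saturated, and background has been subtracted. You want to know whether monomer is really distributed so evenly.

Possible cause: DNase I also binds mitochondria and filament pointed ends. Mitochondria exclude dextran too, so organelle-rich cytoplasm reads high and can hide enrichment at the front.

Remedy: Measure the staining that survives removal of soluble actin.

1. Extract about a dozen living sister cells for 3–5 minutes in osmotically matched 100 mM PIPES (pH 6.9), 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol. Wash once, then fix.
2. Stain them alongside fixed-first cells with 5 µg/mL DNase I. Image identically, subtract background, and exclude nuclei, where the probe binds DNA.
3. For each region, calculate f = mean extracted intensity / mean fixed-first intensity, without dividing by dextran.
4. Repeat across cultures, and report f beside your front-to-body ratio.

A larger f in the body means you have probably understated frontal enrichment. A larger f in front means the enrichment could be false. Limited evidence from growth cones favors the first pattern, but keratocytes may differ.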